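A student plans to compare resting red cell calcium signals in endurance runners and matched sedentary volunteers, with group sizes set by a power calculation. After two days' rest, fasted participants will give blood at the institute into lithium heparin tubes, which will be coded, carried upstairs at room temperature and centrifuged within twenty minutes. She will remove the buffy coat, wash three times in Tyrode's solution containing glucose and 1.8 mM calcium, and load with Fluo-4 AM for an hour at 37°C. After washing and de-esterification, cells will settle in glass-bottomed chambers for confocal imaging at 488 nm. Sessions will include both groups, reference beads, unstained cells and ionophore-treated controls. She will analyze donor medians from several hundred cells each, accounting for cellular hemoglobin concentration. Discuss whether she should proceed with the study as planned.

Red cells keep their free calcium very low by pumping it out against a small inward leak, so a resting measurement depends on preserving both their energy supply and their surroundings. Heparin leaves extracellular calcium available, and twenty minutes at room temperature is too short to exhaust plasma glucose. The washes then supply glucose and calcium, while the hour at 37°C allows pump and leak to rebalance. There is no prolonged cold storage or calcium-free interval from which the cells would be rebounding.

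Centrifugation can briefly open mechanosensitive channels, but a fueled pump should clear that calcium well before imaging. Dye loading deserves more thought, since ester hydrolysis releases formaldehyde, which can inhibit glycolysis. This is chiefly a problem with heavy chelator loading. Ordinary micromolar Fluo-4 in a dilute suspension, followed by washing, presents a much smaller burden. Contact with glass can also change cell shape and provoke calcium entry, but these cells settle without imposed flow, marked distortion would be visible, and donor medians resist a minority of activated cells.

The optical risk is that hemoglobin absorbs light, and runners may have younger cells with different hemoglobin concentrations. Fluo-4 excited at 488 nm suffers less interference than ultraviolet indicators, and the analysis already accounts for cellular hemoglobin. Unstained cells establish autofluorescence, beads track instrument drift, and ionophore controls should expose major differences in dye loading or responsiveness. The signal remains a relative one, which suits the comparison she intends.

Recent exercise could leave a temporary disturbance, but two days of rest should remove most acute effects. Any lasting difference in cell age is part of the biology of runners. Residual white cells would be bright, although buffy coat removal and their appearance make confusion unlikely.

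She should proceed as planned. It is reasonably likely that the cells will be close to rest when imaged, and the risk of handling or optics creating a false group difference appears low with the controls already included.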